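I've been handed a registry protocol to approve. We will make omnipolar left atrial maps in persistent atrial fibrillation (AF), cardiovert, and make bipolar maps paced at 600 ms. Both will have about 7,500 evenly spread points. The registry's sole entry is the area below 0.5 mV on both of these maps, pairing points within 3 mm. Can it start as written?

Unequal sampling is the obvious objection, but the densities match.

I pause longer over comparing a racing atrium with a leisurely one. Removing a load hides faults that need the load to appear. Some atrial tissue loses voltage only at speed, and most AF zones missing at 600 ms return at 250 ms. If I were deciding which zones were artefacts, I would need both rates to separate fixed, functional and unconfirmed zones.

Could that alter our entry, though? Our patients may well have plenty of rate-dependent tissue. But a site that is normal at 600 ms falls outside the requested area whatever it does at 250 ms, and a site low on both planned maps stays inside. We are measuring only the fixed component and passing no judgement on the rest. I'll approve the protocol with its single paced map.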